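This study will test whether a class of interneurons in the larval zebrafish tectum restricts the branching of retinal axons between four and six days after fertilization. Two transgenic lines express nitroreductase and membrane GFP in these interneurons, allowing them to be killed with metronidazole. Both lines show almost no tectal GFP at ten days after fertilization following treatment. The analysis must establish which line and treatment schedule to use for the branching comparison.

We will select by loss during branching, because equal final ablation can conceal very different amounts of earlier contact. In pupal flies, Hid-driven removal can leave roughly half the membrane signal after two days. Fish may clear cells faster, so we will measure this directly, comparing treatments begun on days two and three. On days four, five and six, we will calculate R = mean GFP / mean neuropil counterstain in matched regions, and loss = 1 − mean R(ablated) / mean R(age-matched controls). We will adopt the combination that removes most across those days while preserving tectal layers.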